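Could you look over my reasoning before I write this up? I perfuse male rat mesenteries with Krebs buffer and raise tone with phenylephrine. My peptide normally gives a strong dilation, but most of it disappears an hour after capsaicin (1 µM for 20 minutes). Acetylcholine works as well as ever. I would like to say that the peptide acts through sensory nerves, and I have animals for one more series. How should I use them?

Use them first to find out whether nitric oxide (NO) survived. The calcitonin gene-related peptide (CGRP) that capsaicin discharges can leave almost no stimulated endothelial NO by your time point. Acetylcholine would still work through compensating prostanoids and hyperpolarization. The evidence is from a single laboratory, so check your own preparation.

In separate beds, run 10 µM indomethacin for 15 minutes and keep it on. Contract with 70 mM KCl, swapped for equimolar sodium, and give one minute of 100 nM acetylcholine. Do this before and an hour after capsaicin or vehicle. If relaxation falls only after capsaicin while two minutes of 300 nM SNAP still works, the endothelium is impaired. Longer washing may not help, because NO synthase expression later falls.

Next, repeat your peptide comparison at matched tone with indomethacin plus 100 µM nitro-L-arginine, allowing at least 45 minutes. A persisting gap supports nerves. A vanished gap could mean NO loss, or nerves and NO acting in series. Finally, try 300 nM CGRP(8–37) against your peptide without capsaicin. For now, write "capsaicin-sensitive" and name both explanations.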